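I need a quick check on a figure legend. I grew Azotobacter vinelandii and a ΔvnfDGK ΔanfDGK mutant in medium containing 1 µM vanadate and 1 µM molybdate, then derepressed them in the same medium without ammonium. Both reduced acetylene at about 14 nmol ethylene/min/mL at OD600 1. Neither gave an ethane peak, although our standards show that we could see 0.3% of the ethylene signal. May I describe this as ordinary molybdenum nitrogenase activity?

Crediting vanadium for the mutant's activity would misread these cultures. That possibility arises after rigorous Mo depletion with vanadate present, when the mutant accumulates NifDK, plausibly containing FeV-co, and can match its parent with about 0.6% ethane. Your medium contains 1 µM molybdate, which supplies the normal cofactor and represses the alternative systems. Deleting those systems should therefore make little difference, and equal, high rates without detectable ethane fit that expectation. Go ahead and describe it as Mo nitrogenase activity, giving your ethane detection limit in the legend.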